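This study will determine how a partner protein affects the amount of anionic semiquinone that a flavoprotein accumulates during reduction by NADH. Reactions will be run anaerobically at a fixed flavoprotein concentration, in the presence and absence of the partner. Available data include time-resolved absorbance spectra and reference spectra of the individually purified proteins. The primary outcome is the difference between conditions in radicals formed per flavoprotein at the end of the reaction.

Yields should be determined by calibrated electron paramagnetic resonance (EPR), supported by an optical mixing control. Complex formation can reduce semiquinone absorbance while promoting its accumulation, so fits using isolated proteins could misstate even the direction of the primary outcome.

Matched endpoints from both conditions, resting protein and 5–80 μM semiquinone standards will be frozen and measured with identical, nonsaturating settings. Concentrations will be read from a plot of double integral against standard concentration, corrected for resting signal and divided by flavoprotein concentration. An independent spin standard will be used if the standards are incompletely converted.

For the control, semiquinone will be generated by anaerobic dithionite titration to maximal 377 nm absorbance, then combined with partner at working concentrations without additional reductant. A deficit relative to the dilution-corrected component spectra will suggest binding if it appears rapidly by stopped flow, without partner reduction or loss of EPR signal.

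Because the precedent is a single protein pair, neither effect will be assumed. Conventional fitting will be retained if mixed and summed spectra match across the relevant redox states.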